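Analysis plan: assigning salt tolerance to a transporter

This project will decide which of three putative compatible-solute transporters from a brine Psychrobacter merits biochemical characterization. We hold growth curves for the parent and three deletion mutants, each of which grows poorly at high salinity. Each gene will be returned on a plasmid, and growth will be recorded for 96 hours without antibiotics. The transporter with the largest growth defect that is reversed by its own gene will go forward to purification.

Rescue will be interpreted only after plasmid maintenance is established, since a missing plasmid could make us discard the right transporter.

Our default backbone will be a mobilizable shuttle with a replicon native to Psychrobacter, unrelated to the strain's resident plasmids. The customary pBBR1MCS-2 may not replicate in this genus unless such a module is added. It is adequate in at least one strain, and the disagreement between laboratories is unexplained, so we will evaluate it as a comparator.

Before any cloning, both empty vectors will be mated into each mutant and assessed in three ways.

1. Establishment will be calculated as transconjugant CFU divided by recipient CFU. Colonies from the shuttle alone will implicate replication. Two failures will trigger a donor check in a permissive host.
2. Integrity will be confirmed by recovering plasmid from purified transconjugants.
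3. Retention will be calculated as resistant colonies divided by colonies tested after 96 unselected hours in assay medium.

All three genes will then enter the same validated backbone, and rescue will be measured against empty-vector controls. Absent rescue accompanied by poor retention will be classed as inconclusive.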